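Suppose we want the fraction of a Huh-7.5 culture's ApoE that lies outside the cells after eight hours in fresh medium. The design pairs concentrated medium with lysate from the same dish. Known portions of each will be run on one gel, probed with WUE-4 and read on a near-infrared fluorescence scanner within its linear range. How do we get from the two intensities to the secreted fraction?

Let M and C be the amounts in medium and cells. Scaled to the whole dish, the signals are aM and bC, where a and b are the signals per unit of ApoE. The apparent secreted fraction is

aM / (aM + bC) = M / (M + (b/a)C).

This equals the true fraction, M / (M + C), only when a = b.

Sialic acid lowers the WUE-4 signal of Huh-7.5 ApoE even after denaturation, so a and b depend on sialylation. These cells secrete sialylated ApoE, and sialylation varies between compartments. If the medium's ApoE carries more, b/a exceeds one and the secreted fraction is understated. Neither a shared dish nor a linear scanner makes the coefficients equal.

The method follows: remove the sialic acid from both samples. Incubate medium and lysate with neuraminidase before SDS-PAGE, alongside buffer-only mocks. One hour at 37°C works for concentrated medium. For lysate it is a starting point, so verify that any upper bands collapse into a faster band.

How closely digested signal follows true amount isn't established. Report the estimate as digested medium signal divided by the sum of digested medium and lysate signals.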